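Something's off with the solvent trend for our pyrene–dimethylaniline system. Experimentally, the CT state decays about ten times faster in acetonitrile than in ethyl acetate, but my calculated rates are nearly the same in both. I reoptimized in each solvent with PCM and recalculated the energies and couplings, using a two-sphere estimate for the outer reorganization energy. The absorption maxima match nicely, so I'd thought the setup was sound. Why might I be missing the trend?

My first suspect is the solvation of the CT state. Ordinary linear-response PCM misses much of an ion pair's stabilization, even after reoptimization. Your absorption maxima test a local pyrene excitation, so they wouldn't reveal this. Recombination here should be in the inverted region, where acetonitrile speeds it up by both narrowing the gap and increasing the reorganization energy.

Compare the gap, reorganization energy and coupling side by side for the two solvents, then check these in order.

1. The gap may barely be changing. Expect the relaxed CT state to lie roughly 0.1 to 0.4 eV lower in acetonitrile, depending on separation. If it doesn't, use state-specific equilibrium solvation or constrained DFT, with the ground state in its own equilibrated solvent. The quickest test is to substitute Weller estimates from measured redox potentials, including the Born and Coulomb terms, and see whether the trend appears.
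2. The reorganization energy may be wrong. At fixed geometry, the outer part should be about 1.4 times larger in acetonitrile, so check both dielectric constants if it isn't. Two spheres are also unreliable at contact, and an overestimate pushes you toward the flat top of the Marcus curve. Use the nonequilibrium minus equilibrium PCM energy instead, and make sure your inner term doesn't already include solvent relaxation.
3. The couplings may be cancelling the trend. A threefold smaller coupling in acetonitrile would erase it, and separate optimizations can easily land in different conformers. Try one geometry in both solvents, then average over several.
4. The measured decay may include other channels. Ethyl acetate favors an emissive exciplex, whereas acetonitrile favors solvent-separated ions, which can escape if unlinked. Recombination to the pyrene triplet is also possible. Use emission, ion and triplet yields to extract the ground-state return rate.

Use Marcus–Levich–Jortner theory for a gap this large. If the computed energies remain doubtful, fit the CT emission bands, where detectable, to estimate the gap and reorganization energy experimentally.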